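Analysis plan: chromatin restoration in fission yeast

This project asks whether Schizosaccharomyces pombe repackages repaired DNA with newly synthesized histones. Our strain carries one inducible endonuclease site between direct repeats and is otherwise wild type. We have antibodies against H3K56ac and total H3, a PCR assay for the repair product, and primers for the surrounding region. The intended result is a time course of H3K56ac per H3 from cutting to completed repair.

An H3K56ac ChIP signal arises when marked histones are loaded onto DNA and still carry the mark at fixation. In budding yeast, sirtuins appear to deacetylate them so promptly at a repaired break that the signal per H3 barely moves, despite checkpoint activation. An untreated time course could thus miss deposition completely. The evidence is narrow and rests on an inhibitor's effect, so we will test whether it extends to fission yeast.

1. We will split each culture and give one half nicotinamide to inhibit sirtuins, starting before reassembly and continuing through every harvest. This comparison matters most. We will begin with the budding yeast dose of 25 mM and check that our cells tolerate it.
2. We will measure cutting and repair in both halves and concentrate harvests around the first appearance of product in each. Any rise may fade even under inhibition, making a late endpoint unsafe.
3. Each chromatin preparation will supply both immunoprecipitations. We will assay a site about 0.6 kb from the break that is retained after repair, along with an uncut locus.
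4. We will calculate R = (H3K56ac IP/input)/(H3 IP/input) and divide by R before cutting. The loci will be plotted separately to expose any global drug effect.
5. We will check whether treatment alters the checkpoint by following Chk1 phosphorylation, which takes the place of the Rad53 readout used in budding yeast.

A passing rise at the treated break, with no comparable change at the control locus or in untreated cells, will support deposition followed by rapid deacetylation. It will not identify the enzyme or its rate. Assembly itself will be scored from the loss and return of total H3.

If both halves stay flat, we will test inhibitor activity by bulk H3K56ac immunoblot, test the antibody on an rtt109 deletion, and consider whether local transcription creates a masking baseline.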